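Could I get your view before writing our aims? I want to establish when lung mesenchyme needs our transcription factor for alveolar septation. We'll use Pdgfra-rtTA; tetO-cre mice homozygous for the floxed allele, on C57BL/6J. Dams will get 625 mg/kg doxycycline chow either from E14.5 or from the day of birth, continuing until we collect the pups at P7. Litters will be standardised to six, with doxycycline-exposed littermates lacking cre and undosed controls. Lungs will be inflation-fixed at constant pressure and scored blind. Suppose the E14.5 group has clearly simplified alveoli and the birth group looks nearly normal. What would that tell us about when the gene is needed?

Your comparison depends on the two schedules producing the same deletion at different times, so I would look at everything else that differs between them.

Doxycycline inhibits matrix metalloproteinases and could itself disturb alveolar development, with longer exposure in the E14.5 group. Your exposed littermates lacking cre cover that, and the undosed animals cover leaky recombination. Standardised litters and constant-pressure fixation make nutrition and inflation unlikely explanations. Prolonged cre expression could harm mesenchyme, which those littermates would not reveal, but that is a secondary concern and would not explain why the birth group escaped.

Collecting at P7 catches septation partway through, since it gets going around P3 to P4. That could hide a later requirement, although a clear phenotype in your early group shows that the endpoint can detect a substantial defect.

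What concerns me most is that feeding the dam also changes the route of delivery between groups. Fetuses receive doxycycline across the placenta, whereas newborns depend on milk, from a mother who may eat little around delivery and is adjusting to unfamiliar chow. Their exposure is likely to be lower and slower. Cre must then accumulate, both alleles must recombine, and the existing transcript and protein must decay. Your birth group could easily enter septation with the factor still present in many Pdgfra cells. Nearly normal lungs are therefore just what you might see even if the gene acts entirely after birth, with prenatal dosing simply being the only schedule that removes it in time. Good deletion at P7 would not settle this.

I would read that outcome as supporting a requirement sometime between E14.5 and P7, and I am quite sure it would not establish a prenatal one. Write the aim around verified timing of loss, and first measure the protein in Pdgfra-positive cells at P2 to P3 under both schedules. If loss lags in the birth group, dose those pups directly from P0 and confirm depletion before interpreting their lungs.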